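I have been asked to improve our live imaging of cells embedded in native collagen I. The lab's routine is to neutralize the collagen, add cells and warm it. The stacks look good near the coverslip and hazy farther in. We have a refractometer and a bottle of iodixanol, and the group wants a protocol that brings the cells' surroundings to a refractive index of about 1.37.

The amount is easy to estimate. Index is roughly 1.335 + 0.0016 × percent iodixanol, so I need about 22% w/v. What matters more is when it goes in. Collagen solidifies by assembling fibrils, and even 3% iodixanol can block that. The protein gels again once the iodixanol is dialyzed away, but a premixed sample would leave my cells sitting in liquid.

So both the collagen and the cell suspension must start free of it. I will neutralize on ice at 1x salt, add cells, cast thinly and allow 30–60 minutes at 37°C. Once the gel is cloudy and holds on tilting, I can add isotonic iodixanol medium, replacing it two or three times. A 1 mm layer should need around an hour to equilibrate, and the imaging bath must contain iodixanol too.

I have no measurements of how formed fibrils tolerate soaking. I will first compare untreated, soaked and premixed cell-free samples by tilting, following them for a whole imaging session. Viability and spreading checks come next.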